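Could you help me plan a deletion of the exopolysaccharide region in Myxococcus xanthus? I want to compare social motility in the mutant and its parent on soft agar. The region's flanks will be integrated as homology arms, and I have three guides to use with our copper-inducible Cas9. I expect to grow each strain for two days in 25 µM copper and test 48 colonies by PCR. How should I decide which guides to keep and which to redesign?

Start as you propose, since a good guide gives around one deletion in ten colonies. If any guide delivers, use that clone. If none does, try a brief, high dose of copper before redesigning. This rescues some failed guides at the myxovirescin cluster, although the examples are very few and it hasn't been shown for your region.

1. Grow each strain without copper, then split it three ways.
2. Leave one portion uninduced and give another 25 µM copper for 48 hours. Give the third 200 µM for about 4 hours, or one generation. This is the essential treatment. Use it even though continuous induction nearly halts growth at about 35–45 µM, a threshold that could differ in your strain.
3. Plate everything without copper and count viable cells. Use extra plates and several dilutions, because survival after the pulse is hard to predict.
4. Screen about 300 colonies per treatment and confirm deletions by PCR. Rescued guides yield only about 1–2%, which 48 colonies could easily miss.
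5. Repeat the comparison, since a gap of a few colonies can be chance. If survivors are too scarce, reduce the time or the dose.
6. Have replacement designs ready at more than one position, as distance from the arms may matter. A TGG PAM and a predicted spacer free energy near −49 kcal/mol in Primer Premier are reasonable starting features, but they come from a design with just one success behind it, and similar energies can give very different results.

Why would four hours succeed where two days fail? Probably because the cells get more Cas9 without enduring prolonged damage. That explanation is unproven, and your comparison will be informative whether or not it is right.

Adopt the pulse for any guide whose deletion fraction rises with adequate survival. Redesign those that leave enough survivors but still no deletions.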